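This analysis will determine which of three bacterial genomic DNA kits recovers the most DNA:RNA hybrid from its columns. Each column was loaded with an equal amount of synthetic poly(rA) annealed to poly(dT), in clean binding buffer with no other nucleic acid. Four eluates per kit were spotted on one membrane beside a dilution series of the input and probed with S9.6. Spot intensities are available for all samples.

The only RNA loaded was poly(rA), which has no complementary RNA to pair with. S9.6 signal becomes ambiguous in DNA extracted from cells, where double-stranded RNA can outlast RNase A and bind the antibody. Such extracts need RNase III treatment, with only the signal then removed by RNase H counted. These eluates contain no source of that contaminant, so we will read them directly.

We will subtract membrane background, convert intensities to amounts within the linear range of the input series, and report each kit's mean percentage recovery and its spread.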